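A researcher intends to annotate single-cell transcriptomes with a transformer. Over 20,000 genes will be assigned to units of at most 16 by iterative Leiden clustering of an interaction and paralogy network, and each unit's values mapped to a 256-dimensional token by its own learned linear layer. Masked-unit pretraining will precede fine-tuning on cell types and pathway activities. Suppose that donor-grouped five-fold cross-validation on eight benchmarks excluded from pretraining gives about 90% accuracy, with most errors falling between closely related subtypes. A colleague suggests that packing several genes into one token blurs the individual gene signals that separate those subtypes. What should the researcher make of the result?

Packing inputs into tokens is familiar from image transformers, where one shared projection handles every patch. That relies on pixels having a consistent arrangement and similar statistics from patch to patch. Gene groups have neither property, so a shared projection could be a poor fit. Your design doesn't need them, however, because every unit has its own layer and each gene has a fixed position within it.

Blurring would occur if that layer averaged the genes or squeezed them into too few dimensions. Here, at most 16 values are mapped into 256 dimensions, so each gene can have its own independent direction. Such a matrix is almost certainly full rank at initialisation, making every input recoverable. Training could downweight a gene, but fine-tuning on cell types rewards keeping the ones that discriminate. Even two paralogues in the same unit can be told apart. For your colleague's explanation to hold, the model would have to discard useful differences that it has ample room to keep.

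The error pattern offers little support for that idea either. Closely related subtypes share most of their expression, their few distinguishing transcripts are often missed in single cells, and their reference labels are the least certain. A model with one token per gene would be expected to struggle in the same places. Inflation through leakage is also unlikely, since donors are kept apart and the benchmarks were excluded from pretraining.

Take the roughly 90% as a credible estimate of accuracy on new donors in datasets like these, with ordinary confusion between neighbouring subtypes. It gives no reason to blame or redesign the tokens. If your colleague wants a direct demonstration, inspect the singular values of the trained projection matrices, which should show that the individual gene values remain recoverable.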